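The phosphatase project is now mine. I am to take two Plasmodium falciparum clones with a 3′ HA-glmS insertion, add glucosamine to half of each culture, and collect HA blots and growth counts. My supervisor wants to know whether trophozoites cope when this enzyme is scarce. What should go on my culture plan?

My treated band will reflect two changes: whatever tagging did, then whatever glucosamine removes. At pfut, tagging more than doubles protein, so even a large drop can end near normal. I can't assume my locus does likewise, but anti-HA would never tell me.

I'll include the parent, grow every line with and without glucosamine for three cycles, and check that parental growth holds. I'll blot matched stages with an antibody to the phosphatase itself, normalised to tubulin. I'll call the enzyme scarce only if treated clone divided by untreated parent is well below one.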